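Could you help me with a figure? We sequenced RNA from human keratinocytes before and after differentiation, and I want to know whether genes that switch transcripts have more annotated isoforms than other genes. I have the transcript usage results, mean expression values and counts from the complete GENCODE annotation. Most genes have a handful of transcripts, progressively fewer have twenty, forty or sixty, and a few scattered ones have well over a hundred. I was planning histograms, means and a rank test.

Your counts dwindle gradually to a few isolated, very high values, which means your plan can go ahead. Trouble arises when an annotation stops abruptly at a low or round number, as Ensembl's Atlantic salmon release 112 does at ten. The top count may then mean "this many or more", and those genes need separate handling. Your annotation shows no such ceiling, so keep the isoform-rich genes and use their counts as given.

1. Take as background the genes that passed the same usage filters but showed no significant switch. Single-isoform genes cannot switch, and including them would exaggerate the difference.

2. Draw both histograms across the full range, using a logarithmic axis if the tail is hard to see.

3. Give each group's mean, with the median alongside because the counts are skewed.

4. Run a permutation Wilcoxon test, shuffling labels among genes of similar expression, since switches are easier to detect in abundant genes.

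Label the axis "annotated transcripts per gene", because the catalogue does not establish how many your keratinocytes make.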